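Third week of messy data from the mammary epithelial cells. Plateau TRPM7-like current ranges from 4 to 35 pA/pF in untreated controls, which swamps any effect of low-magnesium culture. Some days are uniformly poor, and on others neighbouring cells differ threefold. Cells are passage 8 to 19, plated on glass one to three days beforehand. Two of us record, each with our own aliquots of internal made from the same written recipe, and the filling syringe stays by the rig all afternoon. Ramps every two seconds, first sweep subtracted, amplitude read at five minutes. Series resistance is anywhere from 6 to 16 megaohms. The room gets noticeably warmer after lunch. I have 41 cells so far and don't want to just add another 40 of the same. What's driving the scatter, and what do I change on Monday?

My best bet is uneven control of intracellular Mg, through both access and the internal. At 16 megaohms a cell dialyses much more slowly than at 6, so a five-minute reading may catch it still running up. That would explain neighbours differing, while separate aliquots and a warm syringe could explain bad days, especially if the internal contains MgATP, which degrades and releases Mg. Culture age comes next, then temperature. Some twofold variation between cells will probably remain regardless.

Before Monday, plot your 41 cells against series resistance, operator, time of day, passage and days since plating, and check whether the traces are really flat at five minutes. A trend with resistance points to dialysis, an operator difference to aliquots or technique, and an afternoon trend to the syringe or the room. Inspect the first sweeps as well, because subtracting them removes any TRPM7 already active at break-in, which low-magnesium culture might itself increase.

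On Monday, share one batch of internal, checked for pH and osmolarity and frozen in single-use aliquots. Keep the syringe on ice and replace it at lunch. Accept only series resistance below 10 megaohms that stays within about 20%, and record to a true plateau, allowing eight to ten minutes. Finish with 10 to 30 micromolar NS8593 and measure the blocked current at +80 mV, reporting the break-in current separately. Use isolated cells, since coupled neighbours distort capacitance, at one fixed time after plating and within about five passages. Hold the bath at one temperature, or at least log it.

Start with five or so controls each, on the same plating. If they still scatter widely, try a Mg-free internal with 10 mM EDTA. That measures maximal available current, though it can hide changes in Mg regulation. If whole days stay poor, thaw an early vial and test for mycoplasma.

For the real comparison, have both of you interleave control and low-magnesium coverslips daily, blinded, and treat each plating as the replicate.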